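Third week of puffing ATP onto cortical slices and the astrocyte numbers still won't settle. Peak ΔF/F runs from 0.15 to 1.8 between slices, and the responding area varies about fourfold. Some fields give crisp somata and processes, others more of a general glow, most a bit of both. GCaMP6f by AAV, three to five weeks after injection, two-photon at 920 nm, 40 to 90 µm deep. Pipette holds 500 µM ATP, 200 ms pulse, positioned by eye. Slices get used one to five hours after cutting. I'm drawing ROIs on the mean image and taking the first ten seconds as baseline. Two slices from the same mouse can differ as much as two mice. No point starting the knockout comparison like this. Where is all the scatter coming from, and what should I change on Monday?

My best bet is uneven ATP delivery, since distance, flow and breakdown in tissue all change the dose. On Monday, add 25 µM Alexa 594 to the pipette, fix the pressure, and place the tip 30 µm from your cells at one depth, say 60 µm.

Puff one field three times, five minutes apart, then reposition and repeat. If responses track the red plume, it's delivery. If matched plumes still give different responses across slices, suspect expression or slice health. Narrow to four weeks after injection and one to three hours after cutting, at a consistent distance from the injection core.

Mean-image ROIs favour bright cells and mix in glow, so use a fixed grid within the plume, subtracting dark offset before calculating ΔF/F. If puffs remain erratic, bath apply 100 µM ATP.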